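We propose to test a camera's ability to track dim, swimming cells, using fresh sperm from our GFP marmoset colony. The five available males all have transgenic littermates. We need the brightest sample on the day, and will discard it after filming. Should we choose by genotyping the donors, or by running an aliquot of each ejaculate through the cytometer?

As reviewer, I paused over selection by fluorescence, because a label can lodge in cells that lack the gene for it. Marmoset littermates share blood stem cells, and limited evidence shows that a non-carrier can have substantially fluorescent sperm, possibly through protein from sibling immune cells. Choosing breeders therefore requires PCR on sperm and blood-depleted fibroblasts.

That error, however, requires someone to infer inheritance from brightness. You need only the light, and these samples will sire nothing. Borrowed protein may well contribute, but your camera will record it just the same. Use the cytometer, gate on live single sperm as usual, and film the sample with the highest median intensity.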